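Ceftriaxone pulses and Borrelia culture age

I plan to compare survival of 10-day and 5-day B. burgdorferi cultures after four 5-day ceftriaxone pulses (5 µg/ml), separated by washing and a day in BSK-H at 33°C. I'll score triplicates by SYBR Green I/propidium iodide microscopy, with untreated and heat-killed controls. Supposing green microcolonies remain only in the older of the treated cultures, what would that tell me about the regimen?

The older culture starts with more cells and more slowly growing aggregates. During each pulse, growing cells lyse while dormant ones are largely spared, and a one-day break is unlikely to wake them all. Each wash then retains aggregates better than free spirochetes, and the slide samples only a little of what remains. Sparse survivors in the younger culture could therefore be missed, but these losses cannot create green microcolonies in the older one.

At staining, green indicates an intact membrane, so the clusters might be unable to grow. For that to overturn the reading, essentially every green cell would have to be dead yet still exclude propidium iodide after about three weeks of treatment. This is unlikely with a wall-damaging drug, since dead cells become leaky over such periods. Red heat-killed aggregates would also argue against poor dye penetration.

The result would most likely mean that the regimen reduces younger, mainly planktonic populations below microscopic detection but fails to eradicate the tolerant microcolonies of stationary cultures. It would not separate age from starting density or aggregation. Drug-free subculture for three weeks or more should confirm regrowth from the older culture, and is needed before calling the younger one sterile.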